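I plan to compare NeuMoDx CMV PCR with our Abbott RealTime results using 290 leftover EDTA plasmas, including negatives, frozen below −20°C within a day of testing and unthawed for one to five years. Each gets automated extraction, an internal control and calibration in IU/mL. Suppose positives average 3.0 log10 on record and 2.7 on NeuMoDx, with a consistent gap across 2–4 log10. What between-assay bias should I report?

PCR responds to intact, extractable target DNA, read against each assay's calibration. Here Abbott measured that DNA near collection, while NeuMoDx measures what remains one to five years later. If the assays agreed perfectly but storage halved the amplifiable DNA, the result would be exactly this: a constant 0.3 log10 gap across the range. The internal control is added after storage, so it cannot reveal such a loss, and neither can calibrators or negatives.

Unthawed EDTA plasma preserves DNA fairly well, particularly near −80°C, so storage may well explain only a minority of the gap. However, years near −20°C are less secure, and a loss of just 0.1 log10 would be a third of the estimate. A real assay difference is also plausible despite shared IU calibration, because plasma CMV DNA is fragmented and recovery depends on extraction and amplicon length.

The reportable figure is −0.3 log10 for NeuMoDx on stored plasma versus historical Abbott results, which does not yet isolate between-assay bias. Retest roughly 30 to 50 positives, spanning loads and storage ages, on both platforms from the same thaw. If Abbott reproduces its records, −0.3 stands as the bias. If Abbott also falls, report the same-thaw difference instead.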